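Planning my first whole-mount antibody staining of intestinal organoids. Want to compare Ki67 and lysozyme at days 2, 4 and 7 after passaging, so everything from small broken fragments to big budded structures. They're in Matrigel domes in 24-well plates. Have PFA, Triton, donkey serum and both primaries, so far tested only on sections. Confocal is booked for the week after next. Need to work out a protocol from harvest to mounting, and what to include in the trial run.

Stain them in suspension, coating tips and tubes with BSA to limit losses. Release domes in cold Cell Recovery Solution (or PBS with EDTA) for 30 to 60 minutes on ice, using cut tips. Spin at 70 g, or 200 g for fragments. Fix in 4% PFA for 30 minutes at room temperature, wash, permeabilize in 0.5% Triton for 30 minutes, and block for an hour in 5% donkey serum with 0.2% Triton.

Incubate overnight at 4°C with primaries from different hosts, then overnight with donkey secondaries (1:500) and DAPI, washing three times for an hour after each. Mount in fructose-glycerol with a spacer.

This week, trial days 2 and 7 at your section dilution and twice that concentration, plus secondary-only controls. Look for Ki67 and Paneth cells in deep buds. If Ki67 fails throughout, try citrate retrieval.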